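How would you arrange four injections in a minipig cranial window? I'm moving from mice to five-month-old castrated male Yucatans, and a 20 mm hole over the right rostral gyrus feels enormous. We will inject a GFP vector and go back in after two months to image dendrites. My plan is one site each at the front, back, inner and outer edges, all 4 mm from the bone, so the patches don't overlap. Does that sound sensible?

**Best answer:** Move all four into the medial half, and get your separation along the front-to-back axis. Your outer site will probably be under bone when you return. At that age the skull is still thickening and reshaping around a brain that changes little in size, so the hole stops framing the cortex you originally exposed. The midline side is the part that tends to stay accessible.

Don't crowd the sagittal sinus or its draining veins, and check that your objective can reach each position. If four patches won't fit, I would settle for three before moving one outward.

I can't give you a margin in millimeters, because this rests on uncontrolled observations, and I wouldn't count on the center either. Photograph every site with its surrounding vessels and measure to the rim at both surgeries, which will show you the shift in your own pigs.

Should a patch be absent on imaging day, follow its vessels to the edge, widen the hole laterally and resecure your cortical cover. Check there before blaming the vector.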